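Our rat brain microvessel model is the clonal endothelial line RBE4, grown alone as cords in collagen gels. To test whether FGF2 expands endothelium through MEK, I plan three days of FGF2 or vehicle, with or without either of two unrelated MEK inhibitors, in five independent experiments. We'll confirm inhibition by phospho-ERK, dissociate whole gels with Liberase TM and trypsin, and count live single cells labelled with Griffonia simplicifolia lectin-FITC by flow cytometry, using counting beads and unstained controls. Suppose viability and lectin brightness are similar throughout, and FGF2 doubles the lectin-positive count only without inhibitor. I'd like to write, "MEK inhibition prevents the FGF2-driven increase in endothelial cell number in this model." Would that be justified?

The sentence requires that the counted objects are endothelial cells, that their count tracks the number in the gel, and that the loss of the FGF2 effect reflects MEK inhibition.

Identity would be doubtful in tissue, because Griffonia lectin also binds microglia and macrophages. Here the gels contain only a clonal endothelial line, so there is no second population to expand. Similar lectin brightness also rules out a doubling caused by dim cells crossing the gate.

Recovery is the least directly established step, since beads correct for the volume sampled but not for cells left in clumps. To create the result, however, vehicle cords would have to yield only half as large a fraction of their cells as FGF2 cords, with both inhibitors erasing that difference. Whole gels are digested, which removes regional sampling bias, and Liberase and trypsin attack both the collagen and the cell junctions. Similar viability argues against selective damage during harvest. A twofold recovery artefact is therefore a remote explanation.

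The inhibitors could instead lower counts regardless of FGF2, but the inhibitor-only groups allow its effect to be measured against the appropriate baseline. Similar viability argues against gross toxicity, phospho-ERK confirms pathway inhibition, and two unrelated compounds make a shared off-target action unlikely.

Finally, an endpoint count cannot separate increased division from improved survival, and it cannot show whether MEK carries the FGF2 signal or is simply needed for growth. The sentence claims neither. It says only that inhibition prevents an increase in number, and it confines that statement to this model.

Provided the stated pattern holds across the five independent experiments, the sentence is justified. The experiment can proceed as planned and the wording can stand.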